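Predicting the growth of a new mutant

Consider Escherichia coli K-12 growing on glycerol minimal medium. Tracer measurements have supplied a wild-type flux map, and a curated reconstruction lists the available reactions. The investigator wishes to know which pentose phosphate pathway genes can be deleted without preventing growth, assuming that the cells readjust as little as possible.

A flux has meaning only relative to its written equation. Ten units through A → B equal five through 2A → 2B. Consequently, linear and quadratic MOMA, which sum flux differences, can assign different essential genes to equivalent models.

Both versions nevertheless produce ten units of B. This total production, called turnover, is the quantity to compare. Split reversible reactions and calculate tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ for each intracellular metabolite from coefficients S and fluxes v. Among the mutant's feasible steady states, choose one minimizing Σₘ|tₘ − tₘ(wild type)|, and report its biomass flux.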